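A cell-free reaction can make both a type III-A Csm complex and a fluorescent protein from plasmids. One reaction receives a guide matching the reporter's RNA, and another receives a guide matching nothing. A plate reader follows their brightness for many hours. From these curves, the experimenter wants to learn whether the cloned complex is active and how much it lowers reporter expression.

Most people would make the complex first and supply the reporter later. To see what that assumes, consider where the signal comes from.

An endpoint reading is background, B, plus accumulated reporter fluorescence. The nontargeting reaction gives N = B + P, where P is the unrepressed yield. The targeting reaction gives T = B + rP, where r is the fraction remaining. Eliminating P gives r = (T − B)/(N − B).

Nothing in this algebra makes r a fixed property of the complex. It depends on how much expression escapes under the chosen schedule. Cascade can sit on DNA and block transcription, and advance assembly lowers r. With Csm, advance expression can instead push r to about one. Perhaps Csm cannot keep pace with fresh transcripts in aging extract, but that idea is untested. No normalization can recover repression that never occurred, so the remedy lies in the setup.

First, select several early sites in the transcript, because r can also approach one at a late site. Exclude flanks complementary to the crRNA tag, which block Cas10 activation. Prepare nontargeting and template-strand controls.

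Second, and most importantly, start everything together: mix, 1 nM Csm-Cas6-array plasmid and 0.5 nM reporter, with 0.2 nM polymerase plasmid and 0.5 mM IPTG for inducible T7 expression.

Third, divide each 12 µL reaction between two 5 µL wells and measure immediately, continuing for 16 hours at 29°C. Plain mix supplies B.

Finally, obtain r in three independent experiments and compare conditions by Welch's t-test. The template-strand guide should give roughly one.

A low r shows repression without identifying the cleaved molecule or proving native activity. A high r settles nothing and calls for other early guides. These choices have thin support, so verify any delayed schedule against simultaneous addition, using a working guide and a separate N for each.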